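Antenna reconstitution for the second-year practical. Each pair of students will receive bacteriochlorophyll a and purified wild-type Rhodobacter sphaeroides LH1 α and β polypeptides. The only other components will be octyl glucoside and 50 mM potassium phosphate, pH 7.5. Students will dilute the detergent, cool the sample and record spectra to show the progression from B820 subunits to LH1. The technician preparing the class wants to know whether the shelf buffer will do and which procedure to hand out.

The customary procedure uses phosphate, which has two drawbacks when an engineered antenna is being tested for calcium dependence. It precipitates calcium, and its ionic strength, about 0.12 M here, is double the level at which a weakly assembling chimera can lose its calcium-free signal. Such tests belong near 0.02 M. This class, however, uses wild-type polypeptides and adds no calcium. There is no calcium to precipitate, and these polypeptides can assemble as well in phosphate as in low-salt Tris, so the customary procedure applies.

1. Prepare the detergent solution and the diluent from the same phosphate stock. This keeps the pH and buffer concentration steady as the detergent is diluted.

2. Record a blank across the near-infrared range, so that background absorbance is not counted as pigment.

3. Combine α and β with bacteriochlorophyll a in 0.9% octyl glucoside, and take a starting spectrum for comparison. Work in dim light, because the pigment is easily damaged by light and air.

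4. Dilute to 0.75% detergent and scan again. For a 1.00 mL starting sample, add 0.20 mL of detergent-free buffer. Lowering the detergent concentration favours subunits, which absorb near 820 nm.

5. Add another 0.21 mL to reach about 0.64%, and rescan. Diluting in stages lets students follow B820 formation.

6. Chill to 4 °C, which promotes association of the subunits into LH1. Wipe the cuvette before reading, since condensation scatters light, and look for a band near 870 nm.

7. Multiply each spectrum by its sample volume divided by the starting volume. This keeps dilution from being mistaken for loss of complex.

8. Overlay the corrected spectra, and read the shift from about 820 nm to about 870 nm as LH1 formation.

No buffer change or salt series is needed for this practical. Issue the shelf phosphate with these steps.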